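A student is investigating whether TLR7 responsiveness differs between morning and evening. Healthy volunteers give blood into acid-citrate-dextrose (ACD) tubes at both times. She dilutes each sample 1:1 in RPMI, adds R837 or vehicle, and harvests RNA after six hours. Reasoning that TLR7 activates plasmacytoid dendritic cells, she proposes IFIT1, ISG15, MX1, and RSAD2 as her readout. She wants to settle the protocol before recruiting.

Question 1. When can reasoning from the receptor give the wrong prediction in an assay like this?

Answer. The risk arises when the agonist is an oligonucleotide such as CpG-C or ORN-8L. These can induce interferon in isolated mononuclear cells, yet in ACD whole blood at six hours they tend to induce mostly IL-1/NF-κB genes. A panel containing only interferon-stimulated genes may then miss the response. The cause is unsettled, although an effect of plasma on oligonucleotides is one possibility. Predictions should therefore match the ligand's chemistry and the sample matrix as well as the receptor.

Question 2. Does the student need to change her readout?

Answer. She does not. Her agonist is R837, a small molecule, and both it and R848 induce interferon signatures under these conditions. Her four genes suit the experiment, and she has no reason to isolate cells or switch to an inflammatory endpoint.

Question 3. How should she run and analyze the experiment?

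Answer. She can proceed in the ordinary way.

First, she should titrate R837 in blood from a few donors and choose a dose that gives clear induction below the plateau. Whole-blood findings are not uniform across laboratories, and this step confirms the response in her own hands.

Second, she should keep the dose and the delay between collection and stimulation the same at both visits. Every draw needs its own vehicle well, because baseline expression may vary during the day.

Third, she should include R848 to show that each sample can produce interferon, and recombinant IFN-α to show that it can respond.

Fourth, she should normalize to reference genes and divide stimulated expression by vehicle expression. The percentage of her four genes rising at least twofold gives a simple check that stimulation worked.

Finally, she should average the four log2 fold changes and compare morning with evening within each volunteer.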